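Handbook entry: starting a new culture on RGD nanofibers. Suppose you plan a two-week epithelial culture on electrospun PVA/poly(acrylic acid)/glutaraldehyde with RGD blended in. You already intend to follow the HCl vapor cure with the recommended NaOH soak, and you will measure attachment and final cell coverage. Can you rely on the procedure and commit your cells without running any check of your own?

Cells benefit from blended peptide only while it remains in the membrane, and intact fibers do not show that it has. Water draws it out over a day, whereas NaOH treatment retains it by an unknown mechanism. Labeled RGD is known to stay for a further day in water after treatment and drying. Two weeks in medium goes beyond that, so use the procedure and qualify your first batch.

1. Stir 100 µg/mL peptide with 10% w/v PVA and 0.2% w/v poly(acrylic acid) at 85 °C for 12 hours. Cool to 25 °C, bring glutaraldehyde to 2%, and spin. Keep these proportions, because the benefit is established for this formulation. Spin a peptide-free batch as a control.
2. Give the mats 40 seconds at 60 °C and 2 minutes in HCl vapor to make them water-stable.
3. Immerse them in 1 M NaOH for 12 hours at room temperature. This is the critical step, and it must be the first soak, since an earlier water bath lets peptide escape. Put control pieces of both batches in water for the same time.
4. Exchange culture medium until every group holds the same normal pH, so that leftover acid or alkali cannot distort the comparison.
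5. Seed, wait a few hours, shake at 50 rpm for 10 minutes, and measure the cells remaining. Shaking exposes weak attachment that a static count can miss.
6. Look for improvement only with peptide plus NaOH, which shows that the method works. Matching improvement on treated plain PVA suggests a surface effect. If water-soaked peptide mats do equally well, keep NaOH unless their benefit lasts the full culture, because leaching and clumping take time.
7. Incubate treated mats containing labeled RGD in your medium for two weeks and track release, since early attachment cannot establish long-term retention.

When attachment and retention both pass, start the main culture.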